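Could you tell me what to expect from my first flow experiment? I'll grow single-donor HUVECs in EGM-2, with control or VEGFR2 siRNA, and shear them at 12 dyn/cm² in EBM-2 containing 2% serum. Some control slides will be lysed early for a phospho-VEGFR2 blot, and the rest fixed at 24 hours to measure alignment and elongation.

Your assay conditions seem to be carried over from the way you grow the cells. Such defaults can decide whether a knockdown shows anything, because a protein that is switched on by a stimulus isn't necessarily needed under every condition.

With EBM-2 as your default, expect shear to phosphorylate VEGFR2, and expect the knockdown cells to align and elongate much like controls. You might then wrongly blame your siRNA.

Although the evidence is modest and the cause unexplained, the basal medium can determine this dependence: the knockdown that does nothing to shape in low-serum EBM-2 suppresses both responses in M199. To detect it at 12 dyn/cm², switch four hours before flow to M199 with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. Run Tie-2 knockdown alongside as a positive control that works in either base.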